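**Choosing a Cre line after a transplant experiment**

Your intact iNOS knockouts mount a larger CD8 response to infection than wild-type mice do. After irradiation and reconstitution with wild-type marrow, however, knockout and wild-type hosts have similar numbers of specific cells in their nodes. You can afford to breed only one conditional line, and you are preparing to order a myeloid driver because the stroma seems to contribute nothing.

First measure whether each chimera's nodes enlarge relative to uninfected chimeras of the same type. Irradiation plus host iNOS deficiency can impair lymphocyte trapping, even when intact knockouts are unaffected. Fewer recruits that each expand more can produce an ordinary count, so equal numbers do not exclude stroma.

**Diagnosis.** Take the same nodes from infected and uninfected animals before effectors emigrate, including unirradiated mice of both genotypes. For every group, compute the infected-to-uninfected ratio of geometric means, using total cells and then bystander lymphocytes. Assess differences with confidence intervals on the group-by-infection interaction in log counts. Little evidence exists on this defect, so do not assume that you have it.

**Action.** If only the knockout hosts give ratios near one, keep the stromal driver under consideration. Replotting as percentages cannot fix the experiment. Coculturing each stromal genotype with set numbers of T cells and dendritic cells can inform the purchase, although it may magnify suppression. If trapping is comparable, check that knockout-into-knockout chimeras retain the enhanced response before favouring the myeloid line.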